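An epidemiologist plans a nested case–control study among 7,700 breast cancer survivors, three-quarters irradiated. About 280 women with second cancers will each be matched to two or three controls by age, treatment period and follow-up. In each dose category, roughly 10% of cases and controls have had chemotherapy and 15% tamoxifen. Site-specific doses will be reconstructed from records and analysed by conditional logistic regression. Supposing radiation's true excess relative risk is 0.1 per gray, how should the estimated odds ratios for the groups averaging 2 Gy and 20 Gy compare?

In a nested case–control study, controls are drawn from women still at risk when each case is diagnosed, so the odds ratio from conditional logistic regression estimates the cohort's rate ratio. With a linear excess relative risk of 0.1 per gray, that ratio is 1 + 0.1 × dose, using the dose at the site of the second cancer and at the same site in the matched controls.

Other treatments deserve a thought, because some chemotherapy causes leukaemia and tamoxifen raises the risk of endometrial cancer. To distort the dose–response, however, their use would have to rise or fall with radiation dose. Here it stays at roughly 10% and 15% in every dose category, among both cases and controls, so neither can appreciably inflate or mask the gradient.

The odds ratios should therefore be about 1.2 at 2 Gy and 3.0 at 20 Gy, relative to unirradiated women. The higher-dose odds ratio is about 2.5 times the lower, while its excess risk is ten times as large, at 200% against 20%. With 280 cases divided among dose categories, the estimates will scatter around these values. The confidence interval at 2 Gy will probably include 1, whereas the tripling at 20 Gy should be evident if that category holds a reasonable share of the women.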